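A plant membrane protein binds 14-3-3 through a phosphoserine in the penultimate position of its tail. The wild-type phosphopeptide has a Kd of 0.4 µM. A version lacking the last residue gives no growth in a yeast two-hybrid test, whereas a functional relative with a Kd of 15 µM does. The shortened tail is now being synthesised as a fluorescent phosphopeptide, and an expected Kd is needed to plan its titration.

Multiply the parent's Kd by roughly 3 to 25, giving about 1 to 10 µM, and measure phosphorylation separately. The reason lies in how the yeast signal arises.

Kinases and phosphatases leave a fraction f of tails phosphorylated. With 14-3-3 in excess at concentration P, a fraction P/(Kd + P) of those are bound. Therefore:

occupancy ≈ f × P/(Kd + P).

The last residue serves both the kinase and 14-3-3, so deleting it can damage both terms. When P is well below Kd, occupancy approaches fP/Kd. A threefold fall in f and a tenfold rise in Kd would then cut occupancy thirtyfold, which could stop growth. Synthesis sets f to 1, leaving only the affinity defect. The mutant peptide may therefore bind more tightly than the functional relative.

The multiplier rests on few tails, so check it by titrating 10 nM peptide with 1 nM to 100 µM protein, alongside an unphosphorylated control. Estimate f on phosphate-affinity gels, using phosphatase-treated and serine-to-alanine samples as references.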